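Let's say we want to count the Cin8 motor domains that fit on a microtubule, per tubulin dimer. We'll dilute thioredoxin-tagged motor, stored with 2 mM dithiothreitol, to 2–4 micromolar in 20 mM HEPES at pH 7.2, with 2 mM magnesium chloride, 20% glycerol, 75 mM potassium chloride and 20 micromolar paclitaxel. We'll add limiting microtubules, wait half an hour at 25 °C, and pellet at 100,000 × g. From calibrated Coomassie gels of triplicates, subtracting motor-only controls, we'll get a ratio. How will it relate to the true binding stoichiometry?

Our ratio should be a good estimate of the true number of motors bound per tubulin dimer in this buffer, within the precision of gel densitometry, which is roughly 10–20%.

With microtubules limiting, free motor remains at micromolar levels. Kinesin motor domains without added nucleotide generally bind with submicromolar affinity, so the lattice should be close to full, and similar ratios at 2 and 4 micromolar will show that we are on the plateau. Half an hour is ample for binding, and paclitaxel keeps the microtubules intact at 25 °C. Glycerol slows sedimentation roughly twofold, but microtubules still pellet readily at 100,000 × g while free motor largely stays behind.

We might wonder whether diluting the dithiothreitol lets the motors, or their thioredoxin tags, form disulfide-linked clusters that inflate the count. That would require a substantial fraction to cross-link during a short incubation. The protein starts out reduced, carries some reductant with it, and is dilute at pH 7.2, where air oxidation is slow. Any material that pellets independently of microtubules is also covered by the motor-only subtraction.

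Calibrating each protein accounts for differences in Coomassie staining, and measuring tubulin in the pellet accounts for incomplete polymer recovery. We can therefore divide the corrected moles of motor, using its tagged mass, by the moles of tubulin dimer, at about 100 kDa, and report that as the binding stoichiometry.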